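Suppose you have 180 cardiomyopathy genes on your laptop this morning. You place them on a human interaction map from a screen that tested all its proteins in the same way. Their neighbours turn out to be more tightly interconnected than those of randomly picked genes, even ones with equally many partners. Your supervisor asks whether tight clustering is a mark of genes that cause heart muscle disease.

Ask what those genes do. Many build contractile machinery, and complexes cluster whether or not they cause disease. Even-handed screening leaves that biology intact, and so does equalising partner counts. You need 180 non-disease genes doing the same jobs. Since genes hold several jobs, you cannot just fill quotas. Start randomly, count genes per broad process, and sum the squared differences from your list. Try random replacements, keeping each only if that sum drops, until it levels off. Do this 1,000 times. If those sets cluster just as tightly, function could explain your finding.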